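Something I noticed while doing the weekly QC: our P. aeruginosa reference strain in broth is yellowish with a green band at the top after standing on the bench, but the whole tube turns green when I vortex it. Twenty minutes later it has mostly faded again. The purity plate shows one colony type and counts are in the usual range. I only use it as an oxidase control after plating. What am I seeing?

You're almost certainly seeing pyocyanin, the blue pigment of P. aeruginosa, switching between its oxidised and reduced forms. It's normal behaviour for a healthy culture.

Oxidised pyocyanin is blue, which looks green against the yellow of the broth and any pyoverdine the strain makes. In a standing tube, the cells use up the dissolved oxygen and pass electrons to the pigment instead, turning it colourless. Only the surface gets enough air to stay green. Vortexing oxygenates the whole tube and reoxidises the pigment within seconds, then respiration removes the oxygen and the colour fades again.

With one colony type and your usual counts, there's no reason to suspect contamination or replace the stock, and it won't affect its use as an oxidase control. Carry on testing fresh colonies, ideally 18 to 24 hours old, from a non-selective agar, using a plastic loop or wooden stick and looking for purple within about ten seconds.

The depth of green varies with the medium, culture age and aeration, so a paler tube some weeks isn't a failure either. A line in the QC notes saying that the broth turns green on shaking would save the next person from discarding a good culture.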